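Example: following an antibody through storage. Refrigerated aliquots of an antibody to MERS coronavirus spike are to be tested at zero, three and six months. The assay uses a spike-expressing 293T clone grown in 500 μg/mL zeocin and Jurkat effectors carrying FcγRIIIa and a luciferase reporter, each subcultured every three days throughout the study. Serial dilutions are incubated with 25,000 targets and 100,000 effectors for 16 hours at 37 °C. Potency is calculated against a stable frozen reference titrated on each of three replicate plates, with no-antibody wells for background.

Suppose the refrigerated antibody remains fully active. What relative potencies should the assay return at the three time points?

The reagent I would look at first is zeocin, which damages DNA as well as maintaining selection. Carryover could stress the Jurkat cells during the 16-hour incubation, and prolonged exposure can affect even resistant targets. However, harvesting the targets into assay medium leaves little behind, and whatever remains reaches sample and reference wells equally. It would have to nearly abolish the response to spoil the comparison.

Subculturing is the next consideration, since six months means about sixty passages. Spike density, FcγRIIIa expression and reporter output could all drift enough to move the raw EC50 or plateau noticeably. But your reference is the same antibody, titrated on the same cells on the same plate, so both curves move together and the drift cancels in their ratio. Severe loss of expression would show up as a poor reference curve, rather than as a convincing false loss of potency.

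Finally, tubes and tips can adsorb dilute antibody. Losses during dilution should be matched between sample and reference, and losses from a typical concentrated storage stock are negligible. Serum, plate position and luciferase reagent should likewise affect both similarly when they are handled alike.

You should therefore get relative potencies of about 100% at zero, three and six months, with ordinary assay scatter of roughly 10 to 20% and no systematic trend. Absolute luminescence and EC50 values may change between dates, but provided the curves remain well defined and parallel, the frozen reference corrects for that.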